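A rare carbohydrate binder can be slow to emerge when T7 phage display libraries are panned on glycan-coated wells. On mucin, a fucose-binding lectin clone starting at one in 10⁸ needs six or more rounds to reach about 10% of the pool. That works out to an average net enrichment of at most about 15-fold per round, despite multivalent display and sugar elution. At a steady 15-fold, the customary three or four rounds leave it at about one in 30,000 or one in 2,000. Plaque picking would then almost certainly miss it, and a working selection would look like a failure.

Why the rise is slow is unknown. The figure rests on one lectin and one ligand, competing against insertless phage, and the rate need not be steady. It isn't established for other binders and glycans, for beads, or for M13 display, so check your own system whichever you use.

To do so, dilute a known binder into insertless phage at several ratios, including the rarest you need to recover. Pan with your own protocol, follow the binder by plaque PCR after each round, and note when it reaches about 10%. If it never appears, review coating, washing and elution before screening the library. A fast control doesn't show that a library's unknown binders will rise as quickly.

A workable protocol uses T7Select 10-3b and about 3,000 copies of each clone. Bind overnight at 4°C in round one and for two hours at 37°C thereafter, shaking at 100 rpm from round six. Alternate 3% BSA and 5% skim milk as blocker every two rounds. Wash six times with Tween-containing buffer and three times without, then elute for an hour at 37°C. Use a competing sugar: for the fucose lectin, 100 mM fucose enriches better than 1% SDS. For unknown binders, the target's component monosaccharides or the polysaccharide itself are workable eluants.

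Judge enrichment by recurring insert sizes, confirmed by sequencing. Eight rounds recovers real mucin, starch and levan binders from a metagenomic library. A few clones then typically dominate, and whether others are lost along the way isn't established. Some enriched clones show no detectable binding, and the eluting sugar does not reliably predict specificity, so test hits as purified proteins.

When seeking rare clones by plaque picking, plan at least six rounds. Eight is a workable length, but run more if your control needs them. Don't abandon a selection because early plaques are negative.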